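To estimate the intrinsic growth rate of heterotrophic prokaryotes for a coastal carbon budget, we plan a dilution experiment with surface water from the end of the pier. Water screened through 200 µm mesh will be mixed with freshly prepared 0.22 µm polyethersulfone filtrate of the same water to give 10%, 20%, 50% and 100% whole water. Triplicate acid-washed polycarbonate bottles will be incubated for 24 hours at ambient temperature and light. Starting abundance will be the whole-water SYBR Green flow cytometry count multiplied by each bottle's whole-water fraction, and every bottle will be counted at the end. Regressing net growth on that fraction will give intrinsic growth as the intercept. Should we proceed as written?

The regression assumes that dilution reduces mortality in proportion to the whole-water fraction while leaving growth unchanged. Temperature, light and bottle material are shared, so they should not create a trend across treatments. What does vary is the amount of filtrate, which makes up 90% of the most dilute bottles and none of the undiluted ones.

The calculated starting abundance treats that filtrate as cell-free. Some small marine prokaryotes pass through 0.22 µm membranes, however, and they would be included in the final count while missing from the initial one. If, for illustration, the filtrate held 2% of the original abundance, the 10% bottles would start at 11.8% of the whole-water count. That adds about 0.17 per day to their apparent growth, compared with 0.02 at 50% and nothing at 100%. The error steepens the slope and raises the intercept, mimicking release from grazing, and it is substantial beside growth rates of a few tenths to one per day. Fresh preparation prevents regrowth during storage but does not prevent passage, and triplicates all share the bias.

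Filtration can also release organic matter from damaged cells, favouring growth in the dilute bottles. Gentle filtration usually limits this, although the intercept remains an estimate under incubation conditions. Most viruses pass the filter, so their abundance is scarcely diluted and the intercept is growth net of continuing viral lysis, which is how it should enter the carbon budget. Picocyanobacteria can be excluded by pigment fluorescence in routine gating.

As written, the plan carries a real risk of overestimating growth through uncounted cells in the diluent. The experiment should proceed with a measured time-zero count from every bottle after mixing, using those counts to calculate net growth. Filtrate-only bottles, counted at the start and end, should be included to show whether the cells that pass grow fast enough to distort the dilute treatments.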